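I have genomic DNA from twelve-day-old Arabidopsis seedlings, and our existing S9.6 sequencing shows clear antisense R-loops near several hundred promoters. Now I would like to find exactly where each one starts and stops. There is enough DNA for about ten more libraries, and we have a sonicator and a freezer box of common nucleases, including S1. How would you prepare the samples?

Use mung bean nuclease, even if you have to order it. It strips away the displaced strand and cuts where hybrid meets duplex, yet the hybrid largely survives overnight. Your S1 is liable to move the apparent boundaries and weaken enrichment at real peaks, and shortening the digest may not help. It might attack the hybrid, although that is unproven and other conditions could suit it better.

Incubate the DNA overnight at 37 °C with 5 U of TaKaRa mung bean nuclease in 100 µl. Next morning, extract with phenol-chloroform, sonicate to around 250 bp, pull down with S9.6, and build single-stranded DNA libraries. Look for stacks of read starts around your promoters, as isolated ends may come from shearing.

Reserve one library for RNase H pretreatment, which should abolish the peaks, and another for restriction digestion, which should give generally broader peaks on the same strands. Before claiming exact positions, also sequence a captured synthetic half R-loop (10 ng, 20 U, ten minutes, 37 °C) and confirm that reads start at its junction.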